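A full-length protein band can appear on a blot from yeast that should make only two overlapping fragments. One night in nonselective medium is enough. The gene pieces probably recombine, and the restored cells outbreed the slow originals. More generally, when a handicapped population is allowed to multiply, measurements may increasingly describe members without the handicap.

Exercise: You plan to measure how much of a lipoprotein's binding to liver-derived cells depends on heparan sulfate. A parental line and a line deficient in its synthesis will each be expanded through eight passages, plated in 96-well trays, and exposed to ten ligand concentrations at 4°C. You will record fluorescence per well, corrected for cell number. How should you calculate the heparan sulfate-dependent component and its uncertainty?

Solution: Subtracting one curve from the other assumes that a deficiency survives prolonged expansion, although any proficient cells could spread in that time. Heparan sulfate producers would stand in for the restored yeast, and their bound ligand for the unwanted band. If a fraction f binds like the parent, subtraction returns only (1 − f) of the true component. A half-mixed culture halves the estimate, while its error bars may stay tight.

In deficient CHO cells, positive cells can take over within weeks even at low passage. The cause is unknown, and in the liver line this remains a possibility to test. Unlike the yeast, these cells offer no plasmid markers to keep under selection.

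Before calculating anything, stain both lines for heparan sulfate at the assay passage and estimate f from flow cytometry histograms. Subclone a mixed mutant at 0.5–1 cell per well. Then subtract a negative clone's background-corrected binding from a positive sibling's, and estimate uncertainty from separate experiments, restaining each time.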